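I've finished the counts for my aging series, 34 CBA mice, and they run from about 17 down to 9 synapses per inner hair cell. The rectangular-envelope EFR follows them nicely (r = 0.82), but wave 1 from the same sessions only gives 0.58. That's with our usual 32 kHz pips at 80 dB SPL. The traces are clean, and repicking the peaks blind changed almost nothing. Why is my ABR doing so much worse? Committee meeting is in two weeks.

Your recordings are probably fine, and I'd suspect the 80 dB level first. In aging mice, wave 1 at 60 dB SPL tends to follow synapse counts better, and can roughly match the rectangular EFR. The reason is unsettled, but loud pips recruit distant cochlear regions, and fiber loss may degrade responses to weaker sounds more.

If you saved level series, measure wave 1 blind at 60 dB as your main comparison, and report 70 and 80 alongside it. Check that it's measurable in your worst ears, and use 70 if it isn't. Stick with amplitudes, since growth slopes are unlikely to help. If you only saved 80, add the lower levels in your next cohort.

Threshold shifts at 32 kHz can also add scatter, so try DPOAE threshold as a covariate, though it usually changes little for wave 1. For place mismatch, try counts averaged across neighboring frequencies. Head size and electrode position also scale amplitude, so check sex and weight. None of this needs new animals, and I wouldn't pick the 80 dB peaks again.

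Before the meeting, test the gap itself. With 34 mice, the 95% intervals are roughly 0.30 to 0.77 and 0.67 to 0.91, and the right comparison is Williams' test for dependent correlations. Also check whether each measure predicts counts after controlling for age and DPOAEs, which your committee is likely to ask.

If the gap survives at lower levels, present it as a result, with the EFR as your main measure and wave 1 as support. The EFR's sharp, repeated onsets drive fibers in tight synchrony, and wave 1 gets little from the low spontaneous rate fibers thought to be vulnerable with age. If you can't check, claim an advantage only over wave 1 at 80 dB.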